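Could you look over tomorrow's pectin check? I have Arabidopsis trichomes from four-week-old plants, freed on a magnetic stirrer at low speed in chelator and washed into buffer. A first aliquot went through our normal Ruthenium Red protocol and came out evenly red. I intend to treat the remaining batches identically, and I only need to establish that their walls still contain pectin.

Go ahead with your normal protocol. Gentle stirring matters when the stain is Toluidine Blue O, which needs about an hour on stirred trichomes against five minutes on vortexed ones, probably because it enters undamaged walls slowly. A brief exposure to that dye can thus mimic pectin loss.

You are using Ruthenium Red, which colors both kinds of preparation evenly, so no extension is called for. Stain every batch for your usual time, photograph under matching illumination, and report red walls as containing pectin, without claiming that none was extracted.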